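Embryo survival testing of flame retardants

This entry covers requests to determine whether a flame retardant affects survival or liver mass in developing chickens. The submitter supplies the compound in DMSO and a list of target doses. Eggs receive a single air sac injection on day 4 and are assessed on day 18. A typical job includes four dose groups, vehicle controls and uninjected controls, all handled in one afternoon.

1. Candle, mark air sacs and randomise, interleaving treatments so that handling differences cannot imitate a dose response.
2. Ready the labels, solutions, liquid paraffin and a horizontal rack, because fetching anything later prolongs time upright.
3. Disinfect and drill a single egg. Place 20 µl on the inner shell membrane, leaving it unbroken to avoid injury.
4. **Seal that egg and lay it down at once, before handling another.** This step matters most. Injecting by the trayful leaves eggs upright for minutes, which reportedly increases mortality, including among controls. The embryo floats uppermost and probably encounters concentrated DMSO there.
5. Transfer eggs to random incubator positions, still horizontal, to keep embryos away from the injection site. Maintain 37.5°C and 60% humidity, with turning every six hours.
6. Have new operators practise with vehicle and uninjected eggs, since step 4 rests on experience alone. Losses well above a tenth call for checking speed and membrane damage, followed by trying less volume.
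7. Analyse plasma or tissue before reporting no effect, because survivors may have absorbed little compound.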